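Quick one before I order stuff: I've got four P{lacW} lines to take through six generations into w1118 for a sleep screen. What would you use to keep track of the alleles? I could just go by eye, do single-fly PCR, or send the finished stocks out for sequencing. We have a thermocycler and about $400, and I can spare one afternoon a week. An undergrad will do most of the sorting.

I'd sort by eye each generation and use single-fly PCR at the start and finish. The mini-white in P{lacW} is easy to follow in w1118, and PCR confirms that you kept the right insertion. Primers, Taq and gel supplies should fit comfortably within $400.

1. Order one outward-facing P-element end primer and two flanking primers per line, aiming for distinguishable insertion and wild-type bands of 300 to 700 bp. Test them on the original stocks and w1118.
2. Each generation, cross about ten virgins with coloured eyes to w1118 males, since recombination happens only in females. Drop the balancer at the first cross.
3. Have the undergrad keep pale carriers too, because choosing the darkest can select a second insertion. If a line shows two distinct shades at the same age and sex, breed each separately and genotype individual mothers after they have laid. Keep those with the insertion band, whatever their shade. They may still carry both elements, so continue until their coloured offspring are all one shade.
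4. Check about eight flies per finished stock, and keep the originals until they pass.

A two-week cycle suits your afternoon, though the undergrad will need to collect virgins twice daily for a few days. Sanger sequencing is only worthwhile for an ambiguous band, and inverse PCR is the option if an insertion is unmapped.

Backcross to the same w1118 stock you'll use as the sleep control, as copies from different labs can sleep quite differently.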